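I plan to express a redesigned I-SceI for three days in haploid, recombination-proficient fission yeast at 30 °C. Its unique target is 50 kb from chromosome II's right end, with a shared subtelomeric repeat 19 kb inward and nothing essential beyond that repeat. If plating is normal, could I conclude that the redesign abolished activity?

You would be inferring cutting from death, which takes more than cutting. Tests with an added requirement miss active enzymes. The biotin-tagging enzyme AirID, for instance, fails a self-labelling test despite working, possibly for lack of accessible attachment sites.

Your added requirement is an irreparable break, so you could abandon a successful design. At this end, nearly all cut cells survive. They shed the tip and degrade DNA back to the repeat, which recombines to provide a new end.

Normal plating therefore tells you nothing about activity. Measure cutting in the first hours by Southern blot, alongside active and inactive controls. For a survival assay, move the target to lys1, an internal site with essential genes on both sides.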